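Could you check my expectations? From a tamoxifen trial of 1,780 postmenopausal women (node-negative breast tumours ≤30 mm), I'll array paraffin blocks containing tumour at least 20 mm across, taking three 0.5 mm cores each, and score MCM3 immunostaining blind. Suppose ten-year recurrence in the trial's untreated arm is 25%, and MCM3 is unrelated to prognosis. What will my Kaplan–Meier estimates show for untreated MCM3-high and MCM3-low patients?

If MCM3 is unrelated to prognosis, the high and low groups should both follow the recurrence rate of the patients who reach your array. So would those patients resemble the whole untreated arm?

Losing blocks at random would only cost precision, but you require at least 20 mm of tumour in a trial capped at 30 mm. That keeps essentially the 20–30 mm tumours and discards the smaller ones, which are probably the majority. Size predicts recurrence in node-negative disease, so the 25% average includes many lower-risk women whom you have excluded. Both MCM3 groups pass through the same filter, which raises their risk together without separating them. To represent the whole trial, you should accept smaller tumours, since three 0.5 mm cores need far less tissue.

As planned, expect two curves that overlap within sampling error, both with ten-year recurrence above 25%. My rough guess is 30–40%, depending on the size distribution, which means recurrence-free estimates of around 60–70% instead of 75%.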